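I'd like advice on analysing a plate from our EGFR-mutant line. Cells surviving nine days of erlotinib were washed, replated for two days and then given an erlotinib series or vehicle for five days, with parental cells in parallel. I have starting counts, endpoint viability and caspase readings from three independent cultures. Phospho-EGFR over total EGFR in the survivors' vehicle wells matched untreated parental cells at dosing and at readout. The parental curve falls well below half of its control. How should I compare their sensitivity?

Normalise each population to its own vehicle wells and fit the curves as usual. That comparison can mislead when a target remains suppressed after washing, because the control is then partly treated. Your vehicle wells had parental levels of EGFR phosphorylation at both ends of the assay, so they are a valid uninhibited reference.

Subtract the medium-only background, and divide each treated reading by the mean vehicle reading for that population and plate. Fit a four-parameter logistic curve against log concentration for each independent culture. Compare log IC50 and the lower plateau between survivors and parental cells, using the cultures as your replicates. If the survivors never fall to 50%, report their IC50 as above the highest dose, and compare IC30 if both populations reach it.

Show change from the starting counts as well, since the populations may grow at different speeds. Divide caspase activity by viability to see whether the survivors also undergo less apoptosis. A reproducibly weaker response can be reported as erlotinib tolerance two days after washout.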